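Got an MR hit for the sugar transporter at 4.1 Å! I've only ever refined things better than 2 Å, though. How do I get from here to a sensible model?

Keep the model close to a good reference, because at 4.1 Å you'll see helices but few side chains.

1. Confirm the hit, looking for TFZ above 8, sensible packing and density returning for an omitted helix.
2. Check anisotropy with STARANISO, as membrane crystals often need it.
3. Rigid-body refine the helical bundles separately, since your conformation may differ.
4. Run 40 REFMAC cycles with any NCS and ProSMART restraints from a high-resolution homologue or AlphaFold model. Then swap ProSMART for jelly-body (sigma 0.01) for 20 cycles or until converged, to relax into the data. Use automatic weighting and omit riding hydrogens (MAKE HYDR NO), which tend to raise Rfree slightly here. Keep B factors tightly restrained, or grouped in Phenix.
5. Rebuild in ISOLDE or Coot using sharpened maps, checking the register against aromatics. Skip waters and distrust apparent sugar density.

An Rfree of 0.30 to 0.35 is respectable. If it sticks above 0.40, recheck the space group and try another conformation.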